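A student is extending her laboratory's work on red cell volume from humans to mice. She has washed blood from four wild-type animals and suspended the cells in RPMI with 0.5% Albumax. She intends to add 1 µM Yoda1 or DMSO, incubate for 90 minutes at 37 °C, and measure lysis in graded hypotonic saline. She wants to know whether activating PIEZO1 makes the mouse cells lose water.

**1. Could matching curves at 90 minutes rule out a response?**

No. Human cells at this dose need about 6 hours to dehydrate detectably in RPMI/Albumax and resemble vehicle for roughly 3 hours, although 30 minutes suffices in saline with 2 mM calcium. RPMI's low calcium probably limits potassium loss through the Gardos channel. The human evidence is thin, and she must establish mouse timing herself.

**2. What should she run instead?**

She should sample at 0.5, 3, 6 and 24 hours, each with vehicle from the same animal, and treat a parallel aliquot for 30 minutes in saline containing 2 mM calcium. Sigmoid fits give C50, the tonicity of half-maximal lysis. A negative value of C50(treated) − C50(vehicle) indicates dehydration.

**3. How should she interpret the outcome?**

An early shift confined to saline means that the drug works and the medium matters. No shift in either calls for checking the drug, the assay and the dose for mice. Late shifts need confirmation from pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium.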